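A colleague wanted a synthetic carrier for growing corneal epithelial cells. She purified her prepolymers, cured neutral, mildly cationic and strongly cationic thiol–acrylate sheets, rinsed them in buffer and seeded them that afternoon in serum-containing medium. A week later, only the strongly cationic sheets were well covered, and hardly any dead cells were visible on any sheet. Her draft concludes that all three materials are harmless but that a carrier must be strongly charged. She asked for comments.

The conclusion holds only for the sheets as prepared. Purifying prepolymers does not remove what remains unbound after curing. Such residues probably hinder attachment, with strong charge offsetting the harm, so neutral sheets can look far worse than they are. Scarce dead cells offer no reassurance, because unattached cells are washed off.

She should remake all three formulations and dialyze some cured sheets against plenty of water for several days, changing it daily, then disinfect them for an hour in 70% ethanol. She should keep rinse-only and ethanol-only sheets for comparison. All get three sterile PBS washes and an hour in medium at 37°C before being seeded together. Stiffness and swelling need rechecking, as soaking can hydrolyze esters.

At days 3 and 7, she should examine cell shape, calculate cationic-to-neutral live density for each treatment, and test the charge-by-purification interaction by two-way ANOVA on biological replicates. If neutral sheets catch up, strong charge is unnecessary. Support for this effect is narrow, and corneal cells may still need adhesive motifs.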